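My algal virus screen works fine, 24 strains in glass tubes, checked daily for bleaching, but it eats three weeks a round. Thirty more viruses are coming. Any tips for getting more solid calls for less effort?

Move the screen into 96-well plates and read chlorophyll fluorescence. It shows lysis days before bleaching is obvious, and you can run many viruses at once.

1. Pilot two known viruses against your tube results. Strains that grow poorly can go in 24-well plates or stay in tubes.
2. Fit 24 strains, each with two infected and two control wells, on one plate per virus. Dispense from a deep-well master block with a multichannel, using 180 µl of exponential culture and 20 µl of fresh lysate or medium.
3. Include each virus's propagation host, so a dead stock can't pass for resistance. Seal the lid edges and use a humid box to limit evaporation.
4. Read at about 440 nm excitation and 680 nm emission on day 0, then every two days. Stop when your pilot shows the slowest positives are in, often by day ten.
5. Fix the scoring beforehand, for example lysis below 20% of control, no lysis in liquid above 80%, and a retest for anything between.
6. Confirm positives with diluted lysate or a second passage, which separates replication from toxicity.

If your strains grow in soft agarose, add spot tests across the panel to the pilot. In Ostreococcus, lawns can show lysis that liquid misses, and occasionally the reverse. Your algae may differ, but if the formats disagree, run both and report them separately. One lawn takes many viruses.

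Ten viruses per batch would finish the first pass in about five weeks. Without a plate reader, put your tubes in a fluorometer that accepts them directly, or photograph the plates on a light box.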